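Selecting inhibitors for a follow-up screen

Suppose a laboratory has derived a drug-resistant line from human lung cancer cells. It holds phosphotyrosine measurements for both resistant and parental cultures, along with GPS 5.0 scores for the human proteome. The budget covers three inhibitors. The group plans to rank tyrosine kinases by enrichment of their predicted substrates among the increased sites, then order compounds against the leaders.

A ranking can guide this purchase only if the kinases have distinguishable substrate sets. The strictest threshold seems safest, but it makes GPS 5.0 tyrosine sets more alike, including those from different families. A bystander can then rank beside the driver on the same evidence.

Settle the threshold before ranking. Restrict the unfiltered predictions to known phosphotyrosines and form sets at false-positive rates of 15%, 9% and 4%. Calculate each pair's Jaccard index, the size of the intersection divided by the size of the union. Count kinases with any partner at about 0.5 or above. Adopt the threshold with the smallest count and adequate site coverage, which will probably be 15%.

Favouritism toward well-studied sites is a possible, unproven cause. To look for it, group sites by how many databases list them, and compare kinases per site at 4% between adjacent groups using Kolmogorov-Smirnov tests. Rising counts suggest bias.

Now run the enrichment, treating strongly overlapping kinases as one candidate group. Distinct predictions can still be wrong, so the inhibitors remain a test of the ranking.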